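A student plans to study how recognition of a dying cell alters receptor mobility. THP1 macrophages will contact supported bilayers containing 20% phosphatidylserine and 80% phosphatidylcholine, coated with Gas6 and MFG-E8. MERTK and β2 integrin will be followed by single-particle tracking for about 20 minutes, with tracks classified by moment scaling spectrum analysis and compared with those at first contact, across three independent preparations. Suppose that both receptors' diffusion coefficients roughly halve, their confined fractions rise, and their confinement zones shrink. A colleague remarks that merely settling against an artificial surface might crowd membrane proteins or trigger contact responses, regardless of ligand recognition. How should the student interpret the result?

Let's ask what settling alone would have to do. It would need to halve the mobility of both receptors and tighten their confinement after they had already reached the surface, since our baseline is first contact. On glass, where macrophages stick and spread vigorously, that would be a serious possibility. Here we have a fluid, mostly phosphatidylcholine bilayer, a background that supports little nonspecific adhesion. A cell's weight supplies negligible compression, and its glycocalyx resists close approach. The main things pulling the membranes together are phosphatidylserine and its bridging proteins, so crowding in a growing contact would largely be a consequence of recognition. Bare glass exposed by bilayer defects could change that, but a continuous, fluid bilayer makes it unlikely.

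We should also consider whether bleaching shortens later tracks and alters their classification. It can, but comparing tracks of matched length deals with that, and it is an unlikely explanation for all three changes together.

So our best reading is that engaging the apoptotic-cell mimic slows and confines MERTK and β2 integrin, with passive settling probably a minor contributor. A phosphatidylcholine-only bilayer would confirm the ligand dependence directly, and we would expect weak attachment and much smaller changes there. We shouldn't infer that each receptor slows because it binds ligand itself. Gas6 engages MERTK, but MFG-E8 binds αv integrins, so the β2 change more likely reflects signalling, cytoskeletal reorganisation or crowding within the contact that recognition builds.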